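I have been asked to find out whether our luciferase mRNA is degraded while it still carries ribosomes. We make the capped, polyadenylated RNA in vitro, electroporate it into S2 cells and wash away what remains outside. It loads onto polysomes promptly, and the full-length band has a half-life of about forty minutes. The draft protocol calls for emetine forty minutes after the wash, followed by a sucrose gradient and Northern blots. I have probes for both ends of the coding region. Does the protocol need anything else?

The usual approach is to freeze ribosomes and harvest, and its flaw appears when the message comes from an active gene. Fresh transcripts keep the full-length band so strong that decay fragments are overlooked. In that case I would block transcription for about one half-life before adding emetine.

Our RNA, though, arrives in a single dose, and the cells have no template for making more. By forty minutes, roughly half of the intact molecules will have gone without being replaced. Actinomycin D would stress the cells and have no supply to cut off.

I will therefore follow the draft. I will give emetine at 100 µg/mL for ten minutes, lyse in hypotonic buffer with 0.2% Triton X-100, and run the cleared extract on a 15–40% gradient. If decay follows ribosomes from the 5′ end, I expect shortened RNA in the polysome fractions that only the 3′ probe detects. A parallel sample will get harringtonine in place of emetine, at 2 µg/mL for five minutes, to see whether the RNA moves to lighter fractions as ribosomes run off.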